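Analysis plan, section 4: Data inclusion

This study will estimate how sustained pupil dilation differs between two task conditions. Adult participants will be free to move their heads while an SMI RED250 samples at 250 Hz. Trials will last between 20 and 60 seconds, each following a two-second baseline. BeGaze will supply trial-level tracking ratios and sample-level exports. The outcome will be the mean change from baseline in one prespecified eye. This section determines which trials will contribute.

The customary procedure is to accept trials on the tracking ratio, the software's percentage of successful tracking, and then remove blinks. Its weakness in head-free RED250 recordings is that BeGaze labels long gaps as blinks and does not score them as lost. Many deficient trials therefore qualify, and one with an almost full score can be missing about a third of one eye's signal.

Inclusion will therefore rest on the prespecified eye's raw samples, examined for all candidate trials and all their baselines. We will export timestamps, diameters and event labels. Ahead of smoothing or interpolation, we will identify each period's longest blink and calculate:

coverage = samples with positive diameter and no blink label ÷ (seconds × 250)

Should coverage and the ratio differ only through normal blinks of a few hundred milliseconds, we will retain the customary procedure. Should we find substantial deficits or multi-second blinks, we will proceed as follows:

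1. Trials must reach a ratio of 80% and contain no blink exceeding 5,000 ms. Their coverage will also be reviewed for cumulative loss.
2. Baselines must contain at least 200 valid samples and no blink exceeding 500 ms.
3. Zero diameters and blink samples will be discarded, together with the 100 ms preceding and following each blink.

We will tabulate exclusions under each rule and the usable seconds that remain. The number of trials will allow for the blink and baseline rules removing more than a third of those that clear the ratio.

*A reviewer might ask, "Can you be sure these rules will leave you with good data?"*

No. The limits are usable, but they have not been shown to outperform alternatives, and a trial with several three-second gaps would pass the blink rule. Direct coverage exposes such a trial. We will therefore preregister these limits and calculate coverage for every retained trial before comparing conditions.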